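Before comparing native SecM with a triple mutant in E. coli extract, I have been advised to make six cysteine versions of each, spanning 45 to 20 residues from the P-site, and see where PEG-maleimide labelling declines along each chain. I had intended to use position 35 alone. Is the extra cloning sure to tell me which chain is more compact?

Model the labelled fraction at distance d as F(d) = P × A(d), where P is the construct's plateau and accessibility A runs from zero when buried to one when exposed.

Where both chains are exposed, comparing F merely compares P. In SecM, P can be around a quarter for an extended chain and almost half for a compact one, so position 35 alone can give the reverse answer. Outside shielding and unlabellable aggregates are only candidate causes.

Dividing gives F(d)/P = A(d), which falls where the cysteine enters the tunnel. A compact chain fits more residues inside, so its fall occurs at larger d.

So yes, locating the fall removes a construct-wide difference in labelling. That follows from the reasoning, without a formal comparison against single positions, and five-residue spacing may miss small changes.

Make the versions at 45, 40, 35, 30, 25 and 20. Estimate P from the outer two, going further out if labelling still rises. Find where F/P falls steeply and stays low, trying 0.5 as a conventional threshold, and call the chain with the more distant fall more compact.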